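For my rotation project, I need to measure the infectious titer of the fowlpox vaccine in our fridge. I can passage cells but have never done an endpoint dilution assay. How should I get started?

I'd run a TCID50 assay on primary chicken embryo fibroblasts, which means infecting replicate wells with serial dilutions and finding where half become infected. DF-1 cells are a convenient alternative, though titers may differ. Mammalian lines won't work.

Check the vaccine leaflet first. Tissue culture vaccines usually read well on cells, while egg-grown ones may need titrating on the chorioallantoic membrane of embryonated eggs. Confirm your lab's biosafety approval covers it, too.

1. Seed a 96-well plate with about 20,000 cells per well in 100 µL, aiming for 80 to 90% confluence the next day.
2. Reconstitute a fresh vial in a recorded volume of sterile PBS or medium, since wing-web diluent can contain dye and glycerol. Keep it on ice, mix well because poxviruses clump, and use it within an hour.
3. Make tenfold dilutions from 10^-1 to 10^-8 by transferring 150 µL into 1.35 mL of medium with 2% serum. Change tips at every step, as carryover inflates the titer.
4. Replace the plate medium with 100 µL of each dilution, using eight wells per dilution and working from most dilute to most concentrated. Give at least eight wells medium alone.
5. Incubate at 37°C with 5% CO2, filling spare wells with PBS to limit evaporation. Check from day three for patches of rounded cells, and score around day seven, or later if new positives are still appearing and the controls are healthy.
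6. Count any well with a definite focus as positive, and calculate the endpoint by Reed-Muench or Spearman-Karber. For example, an endpoint of 10^-5 with 0.1 mL per well gives 10^6 TCID50/mL. Multiply by the reconstitution volume for the titer per vial.

Treat the first plate as practice, photographing control and infected wells daily to train your eye. A good run goes from all positive to all negative, and repeats should agree within about half a log. If the label gives EID50, don't expect the numbers to match.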